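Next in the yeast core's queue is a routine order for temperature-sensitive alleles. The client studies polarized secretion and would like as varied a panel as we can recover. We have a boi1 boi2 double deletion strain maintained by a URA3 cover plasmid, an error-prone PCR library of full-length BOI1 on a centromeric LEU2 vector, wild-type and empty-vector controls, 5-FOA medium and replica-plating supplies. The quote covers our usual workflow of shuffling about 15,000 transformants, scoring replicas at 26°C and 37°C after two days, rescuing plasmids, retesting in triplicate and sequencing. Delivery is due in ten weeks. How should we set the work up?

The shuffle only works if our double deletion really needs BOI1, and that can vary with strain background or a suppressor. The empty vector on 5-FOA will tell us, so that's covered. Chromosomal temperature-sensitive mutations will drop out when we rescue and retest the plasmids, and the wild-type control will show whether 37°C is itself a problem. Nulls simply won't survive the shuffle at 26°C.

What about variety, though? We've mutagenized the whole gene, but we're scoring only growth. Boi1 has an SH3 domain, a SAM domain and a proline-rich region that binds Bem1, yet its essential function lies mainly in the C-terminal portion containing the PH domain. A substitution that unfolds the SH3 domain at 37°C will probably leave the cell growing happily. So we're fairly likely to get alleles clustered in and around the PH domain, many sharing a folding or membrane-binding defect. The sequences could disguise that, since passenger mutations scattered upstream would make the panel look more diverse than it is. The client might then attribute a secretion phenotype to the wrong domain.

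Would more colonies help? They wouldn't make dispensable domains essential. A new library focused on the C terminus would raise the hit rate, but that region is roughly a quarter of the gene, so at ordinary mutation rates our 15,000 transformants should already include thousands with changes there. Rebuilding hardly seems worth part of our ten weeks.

The other limit on variety is the first screen, since whatever we pass over there is gone for good. Is the hottest plate necessarily the strictest? Warming changes the membrane as well as the protein, so a binding defect needn't worsen steadily. That only raises a doubt, and the actual behavior had to be discovered by growing mutants. Certain Boi1 alleles stop growing at 35°C and largely recover at 37°C. Extra PI(4,5)P2 at the higher temperature is a suggested cause, and we can't say what share of our library would behave that way.

One more replica per plate will show us. We'll keep the existing library, shuffle at 26°C, and score all the transformants at 26°C, 35°C and 37°C using verified incubators. Colonies that grow cool but fail at either warm temperature go forward, including those that look healthy at 37°C. We'll retest rescued plasmids at all three temperatures, sequence them, and choose the panel for distinct C-terminal substitutions and temperature profiles, listing upstream changes as possible passengers.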